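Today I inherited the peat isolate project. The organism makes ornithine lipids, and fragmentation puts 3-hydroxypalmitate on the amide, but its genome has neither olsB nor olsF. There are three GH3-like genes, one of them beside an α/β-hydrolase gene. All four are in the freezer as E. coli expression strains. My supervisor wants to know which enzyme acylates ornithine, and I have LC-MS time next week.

My first thought is to induce the strains and analyse their pellets, but a blank would settle nothing. An active GH3-like enzyme can be silent in living E. coli, perhaps for lack of free fatty acid, though that is unproven. Feeding is no sure fix, because imported acid becomes acyl-CoA. I will begin with lysates.

I am also tempted to order only 3-hydroxypalmitate. That could cost me the hit, since it can give a tiny signal where ordinary palmitate gives a strong one. Every candidate will get both, separately.

I will adjust cell-free extracts, including empty vector, to roughly 1.5 mg/mL protein. Per reaction, I will dry 100 µL of 0.1% Triton X-100 with 10 µL of 200 mM acid, take it up in Tris and sonicate for 20 minutes. Then I will add 100 µL extract and bring it to 200 µL with final concentrations of 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and 1 mM ornithine. That ornithine level is untested and may need adjusting.

The tubes get 30–60 minutes at 30°C, then 500 µL methanol and 250 µL chloroform, then the rest of a Bligh–Dyer extraction. I will pool several organic phases per condition. Acid plus ornithine minus 18.011 gives the neutral mass, so my [M+H]⁺ targets are 371.327 with palmitate and 387.322 with the hydroxy acid. I should check the latter samples for diacylated lipid too, as the host seems able to add a chain.

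I will believe a peak if the vector control lacks it and it collapses whenever I leave out ATP, magnesium or acid. Next come other chain lengths and amino acids, since the preference I am guarding against is a qualitative one from one enzyme. Finally, I will add hydrolase lysate to the hydroxy acid reaction to see whether mature lipid takes over, and attempt a deletion in the isolate.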